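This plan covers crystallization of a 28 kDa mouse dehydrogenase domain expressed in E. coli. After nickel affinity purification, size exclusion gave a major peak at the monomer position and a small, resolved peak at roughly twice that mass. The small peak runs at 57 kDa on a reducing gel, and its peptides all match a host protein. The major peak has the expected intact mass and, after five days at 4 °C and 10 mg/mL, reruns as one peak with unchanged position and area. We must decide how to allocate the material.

We will pool the major peak and screen it in the ordinary way.

A small peak at twice the subunit mass calls for different handling when it is a dimer in slow exchange with the monomer. Such a dimer can become the main species after a few days in the cold. It then pays to age part of the preparation and separate it immediately before setting trays, since only one form may crystallize, and only while fresh.

Our small peak, however, contains a host protein and none of the target. The concentrated target has also produced no dimer in five days. There is no second state to accumulate, so we will not reserve protein for ageing or repeat the column before each tray.

The work will proceed as follows.

1. We will run fractions across the major peak on a gel and pool those free of the 57 kDa band. The early peak and the overlap will be discarded.
2. We will concentrate the pool to about 10 mg/mL, spin out any particles, and confirm the concentration from absorbance at 280 nm and the calculated extinction coefficient.
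3. We will set the standard sparse-matrix screens at 4 °C and 20 °C, recording the batch, concentration and date for each plate.
4. Protein needed within the next few days will stay refrigerated. The remainder will be flash-frozen in small aliquots, and one will be thawed and checked on the column for aggregation.
5. We will inspect drops after one day, three days and one week, then at longer intervals. Plates will be kept for months, because better crystals can appear late.
6. We will confirm that hits are protein and refine them by varying pH, precipitant and protein concentration.

Conditions will be ranked by reproducibility and diffraction quality. The area of the small peak will be recorded only as a measure of contamination after the affinity step.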